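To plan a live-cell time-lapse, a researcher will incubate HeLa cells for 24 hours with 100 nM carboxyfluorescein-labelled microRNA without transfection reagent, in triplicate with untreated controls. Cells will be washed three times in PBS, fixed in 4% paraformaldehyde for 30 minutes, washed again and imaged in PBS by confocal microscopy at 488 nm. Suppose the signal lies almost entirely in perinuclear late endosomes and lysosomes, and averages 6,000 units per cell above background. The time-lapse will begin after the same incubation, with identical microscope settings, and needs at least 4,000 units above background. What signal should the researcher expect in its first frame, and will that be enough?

The 6,000 units reflect both how much dye the cells hold and how brightly it fluoresces. Naked RNA enters by endocytosis, and some is degraded in the medium or the cell, so the retained label may include fragments. That applies equally to both experiments. Washing then removes extracellular label, leaving mainly the dye in late endosomes and lysosomes.

In living cells, those compartments are at about pH 4.5 to 5.5. Carboxyfluorescein has a pKa near 6.5, so it is largely protonated there and gives roughly 5 to 20% of its neutral brightness at 488 nm. Fixation stops the proton pumps and lets the compartments equilibrate with PBS at pH 7.4. The fixed measurement therefore reports brightness that the live cells will not have, and untreated controls cannot reveal this.

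Fixation and the final wash could also remove or quench some label, making the pilot an underestimate. However, roughly 70% or more would have to be lost for the live signal to reach 4,000. Some fragments may escape, but a loss that large is unlikely with strong vesicular signal and no permeabilisation.

The first frame should show roughly 300 to 1,200 units above background, somewhat more if fixation lost label, and that will not be enough. The RNA should instead carry a pH-insensitive dye such as Alexa Fluor 488, with the pilot repeated in live cells. Imaging the present probe live before and after adding ammonium chloride would confirm the cause through rapid brightening.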